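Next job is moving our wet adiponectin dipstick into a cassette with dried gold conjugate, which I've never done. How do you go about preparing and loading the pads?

I'd use glass fibre and dry the gold in sugar, which protects it and aids release.

1. Soak pads in 10 mM borate, pH 8, with 0.5% BSA and 0.1% Tween 20, then dry at 37 °C.
2. Resuspend conjugate at OD 10 in low-salt buffer with 1% BSA, 5% sucrose and 5% trehalose.
3. Spray 5 to 10 µL/cm, or dilute and pipette enough to just wet precut pads. Try 1, 1.5 and 2 times your wet dose per strip.
4. Dry for two hours at 37 °C and pouch with desiccant.
5. Assemble with 2 mm overlaps.

Compare with your wet dipstick before adding the cassette, so pressure problems show separately. If gold stays behind, increase the Tween or try polyester pads.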